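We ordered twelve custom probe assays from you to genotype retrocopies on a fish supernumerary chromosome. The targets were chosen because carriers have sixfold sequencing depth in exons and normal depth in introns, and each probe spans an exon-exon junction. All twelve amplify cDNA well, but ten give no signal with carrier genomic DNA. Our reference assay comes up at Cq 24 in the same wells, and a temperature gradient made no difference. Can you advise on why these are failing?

Most likely, these copies lack exon-exon junctions. Your controls show that the assays and reactions work. In order of likelihood:

1. The copies retain introns too diverged to map, mimicking retrocopies. Redesign within single exons.
2. The sequencing libraries contained cDNA. Confirm the gain by within-exon qPCR on fresh DNA.
3. They are retrocopies with primer or probe mismatches. Redesign against the carrier sequence.

Before reordering, search your raw carrier reads for exon-exon junctions, whose absence favours the first explanation. Then run the primers alone on carrier and noncarrier DNA with a long extension, and sequence any carrier-specific products.

Check the two working assays against noncarriers and no-template controls. If they are carrier-specific, they may already suffice for genotyping.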